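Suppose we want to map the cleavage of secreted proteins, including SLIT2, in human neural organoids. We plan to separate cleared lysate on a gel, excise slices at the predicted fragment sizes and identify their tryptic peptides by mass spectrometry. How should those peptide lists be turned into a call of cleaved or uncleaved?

The usual rule demands both products at their predicted sizes, which assumes that both reach the slices sampled. Consider how a signal arises.

One cut produces one N-terminal and one C-terminal piece. For either piece:

signal = amount produced × fraction remaining in the lysate × fraction in the slice × peptide response.

Any factor near zero erases the signal, so a blank cannot show that the first factor is zero. In some Drosophila embryo extracts, blots rarely detect Slit-C although Slit-N is plain. Other laboratories detect it readily, and its apparent size may be about 40 or 80 kDa. Organoids therefore need their own check.

The last three factors differ between the pieces, so each end offers a separate chance of detection. Slice the entire lane and map unique peptides from both ends in every slice. N-terminal peptides concentrated at the fragment's size, without C-terminal peptides in that slice, support cleavage. The unknown factors prevent converting this into a percentage.

Call SLIT2 cleaved on that positive evidence, and list any missing partner as undetected.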